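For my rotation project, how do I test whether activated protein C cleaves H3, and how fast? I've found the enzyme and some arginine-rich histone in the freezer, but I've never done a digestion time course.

Get some recombinant or individually purified H3 first. Arginine-rich histone can be mostly H4, H2A and H2B with little H3, so you wouldn't know your H3 concentration, and the other histones would compete for the enzyme. It's fine for practice, with an H3 blot to see what your lot contains.

Incubate H3 with activated protein C (APC) at 37 °C, stop samples at intervals, and follow the loss of intact H3 on a gel. Check that the enzyme tube says activated, since plain protein C won't work.

Make 200 µL of 0.2 mg/mL H3 (about 13 µM) in 20 mM HEPES pH 7.4, 150 mM NaCl and 5 mM calcium chloride, using a low-binding tube. Warm it, remove a zero sample, then add APC to 100 nM (about 6 µg/mL). At 2, 5, 15, 30, 60 and 120 minutes, transfer 15 µL into 5 µL of 4× reducing SDS sample buffer and heat immediately at 95 °C for five minutes. Have those tubes labeled and filled beforehand, because the early points come quickly.

Alongside, incubate H3 alone for the full time, APC alone, and ideally H3 with APC pretreated with the inhibitor PPACK. These reveal degradation in the stock, bands from the enzyme, and whether cleavage needs an active protease.

Run the samples on a 15% or Tris-tricine gel and stain with Coomassie. H3 runs at about 15 to 17 kDa, and you should see it fade as smaller bands appear. Blot about a tenth as much onto a 0.2 µm membrane with a C-terminal H3 antibody, since a tail antibody can lose its epitope after one cut.

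For speed, plot the fraction of intact H3 against time and fit an exponential decay. Report the half-life with both concentrations, from three independent runs. For proper kinetic constants, measure initial rates at several H3 concentrations.

If everything disappears by five minutes, use tenfold less APC. If nothing happens, check the enzyme with a chromogenic substrate such as S-2366, then try 500 nM or add liposomes containing phosphatidylethanolamine, which enhance cleavage.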